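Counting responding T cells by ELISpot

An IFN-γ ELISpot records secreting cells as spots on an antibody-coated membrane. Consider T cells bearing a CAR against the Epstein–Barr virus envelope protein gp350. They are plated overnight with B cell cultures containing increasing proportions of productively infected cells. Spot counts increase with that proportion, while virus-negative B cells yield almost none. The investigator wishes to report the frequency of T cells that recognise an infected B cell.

A spot shows that a T cell was activated, but carries no record of what activated it. Productively infected cells shed gp350-bearing virions, which may cluster the CAR themselves. Adding more infected cells adds more particles, even if the cells were washed before plating.

The plate therefore needs wells containing T cells and purified virions with no B cells. Keep the T cell number and incubation time unchanged. Include a zero-virus well and a titration spanning the genome counts found by qPCR in the culture supernatants. Test irrelevant-CAR and non-transduced cells alongside, and verify responsiveness with anti-CD3/CD28. Virion-induced spots restricted to the gp350 CAR demonstrate particle recognition. Evidence across receptors is limited, so the outcome cannot be assumed.

These counts should not be deducted as background, because the same T cell may respond to either stimulus. If virions produce spots, or remain untested, report the frequency of cells responding to gp350 on cells, particles or both. Recognition of infected B cells requires independent support, such as gp350 staining of unpermeabilised targets combined with CAR-specific lysis.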